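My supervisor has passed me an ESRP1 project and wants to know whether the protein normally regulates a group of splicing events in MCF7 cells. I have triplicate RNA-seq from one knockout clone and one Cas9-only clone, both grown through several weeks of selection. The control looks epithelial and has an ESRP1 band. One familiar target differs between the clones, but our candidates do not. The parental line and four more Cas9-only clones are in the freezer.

Before anything else, I must measure the control's ESRP1 against the parental line. A selected clone can keep its band and its appearance with a fraction of the normal protein. Calling the spliced fraction f, I have f(control) − f(0), and I need f(parental) − f(0). At one third of normal expression I would see a third of a linear effect and could miss a threshold effect entirely. Triplicates of the same clone cannot expose that.

1. I will grow the parent, all five controls and the knockout together, then run one blot with a parental dilution series and a loading marker. ESRP1 needs no induction here, so I will simply harvest at matched density.

2. I will choose controls near the parental level and measure splicing in them and in the parent. A weak clone may reveal very sensitive targets at comparable read depth, but it cannot rule others out.

3. For each event I will calculate spliced/(spliced + unspliced), because junction counts alone rise and fall with transcript abundance.

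4. I will test several established targets by RT-PCR. The one that already responds may need very little ESRP1, so it cannot vouch for our candidates.

5. I will re-express ESRP1 in the knockout at graded doses reaching the parental level. Weeks of selection allow adaptation, so I will also deplete it acutely in parental cells. If the parent splices differently from both original clones, the rescue will help separate dosage from other clonal changes.

6. I will word the conclusion for the dose tested. While that is low or unknown, I can say only that the candidates did not differ detectably between these clones and may still be regulated at normal levels. With parental expression, responsive known targets and agreement from acute depletion, I can report little influence under our conditions.

The evidence for low-expressing controls is limited to one cell line, and compensation by other factors could also explain our result. I will treat both as possibilities to test.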